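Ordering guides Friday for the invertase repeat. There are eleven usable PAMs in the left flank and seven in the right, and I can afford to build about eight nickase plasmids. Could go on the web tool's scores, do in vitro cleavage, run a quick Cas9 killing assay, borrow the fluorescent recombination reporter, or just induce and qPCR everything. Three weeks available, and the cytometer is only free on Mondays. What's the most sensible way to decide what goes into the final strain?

I'd induce and qPCR six single guides, then spend the last two plasmids on pairs of unequal strength. Two strong nicks can add little or even fail, whereas a weaker partner can multiply a strong guide's effect.

Use the web scores only to remove poor guides, and reject any that also match inside the repeat or elsewhere in the genome. Favour sites within a few hundred bases of the array. Check the nearest active origin, because the useful solo nick is usually the one the fork meets after copying the repeat. Put four guides on that flank, covering both strands, and two on the other. If fork direction is unclear, split them evenly.

Clone and transform in week one. Then induce three transformants per guide for three days, diluting daily, alongside a no-guide control. Compare starting and final samples against a single-copy gene.

Pair your best guide with two from the opposite flank, ideally one with a third to half its solo gain and one weaker, even if nearly inactive alone. There's no established best ratio, so test both beside the best single guide, which will make week three tight. Choose by copies gained per generation and healthy growth, then check colonies.

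In vitro cleavage and Cas9 killing report cutting, which doesn't guarantee expansion, though killing is useful for troubleshooting if all six fail. The reporter would earn its place with dozens of guides, but here it adds setup and ties you to Mondays.

Order the qPCR primers on Friday too, plus a couple of spare guides if you can.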